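Ribosome-stalling drugs are meant to preserve contacts between ribosomes and other proteins until these can be detected. Yet a long, strong dose can reduce the contacts seen, probably because the cell reacts by shutting down the first stage of protein synthesis.

A recording pipette is meant to report a neuron's normal firing. In culture, its approach and sealing launch a calcium wave that makes some nearby neurons more excitable for minutes. With both tools, getting ready to measure is itself a stimulus.

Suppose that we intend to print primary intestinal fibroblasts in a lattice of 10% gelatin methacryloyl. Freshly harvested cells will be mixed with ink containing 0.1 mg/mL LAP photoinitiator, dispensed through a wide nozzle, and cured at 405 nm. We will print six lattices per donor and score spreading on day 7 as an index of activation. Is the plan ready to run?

Here too, something acts on the cells between culture and readout, and any injury will be folded into their apparent behaviour. Curing stands where the drug and pipette stood, and spreading where the contacts and firing did. A donor with fragile cells could be ranked as having quiescent ones. Unlike the neurons' excitability, death won't wear off with waiting.

In pancreatic stellate cells, LAP plus light can be lethal at doses considered mild, probably because of radicals. Preloading with N-acetylcysteine partly protects them, and they form networks within a week. For intestinal fibroblasts, both harm and benefit are only suspected, so run a pilot first.

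1. Without gel, compare survival after light, LAP, both and neither. Loss only with both would implicate the photochemistry.
2. Incubate fresh cultures with or without 5 mM neutralised N-acetylcysteine for two hours at 37 °C.
3. Wash three times with PBS, since leftover antioxidant can hinder gelation, then harvest, print and cure.
4. Stain live and dead cells on day 7, and adopt the pretreatment for all donors if survival improves.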